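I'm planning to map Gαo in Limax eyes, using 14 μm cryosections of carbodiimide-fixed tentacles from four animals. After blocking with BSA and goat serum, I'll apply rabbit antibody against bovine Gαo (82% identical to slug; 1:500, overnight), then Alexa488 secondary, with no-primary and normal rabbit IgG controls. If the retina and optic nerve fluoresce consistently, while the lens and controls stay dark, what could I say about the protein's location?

Let's walk through what touches the section. Carbodiimide links carboxyl groups to amines, so besides fixing the tissue, it can mask epitopes and change its charge. Masking would cost us signal, which matters little where we have clear staining. Altered charge could attract IgG or the negatively charged Alexa488, and BSA and goat serum might not block that completely. But our no-primary sections see the same fixative, blockers and secondary, and normal rabbit IgG at a matched concentration tests general stickiness. Both stay dark, so neither stickiness nor autofluorescence plausibly explains the pattern.

Next comes the primary. Could an antibody against the cow protein miss slug Gαo and bind something else? At 82% identity, many epitopes should be shared, so recognition is likely. To mislead us completely, it would have to miss that conserved target and also bind another antigen consistently in both retina and nerve. That is much less likely than real binding, especially as Gαo is typically abundant in neurons and their axons. Some contribution from a relative such as Gαi remains possible, and our controls don't test that, so it affects how we name the signal.

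Finally, we cut a pigmented eye at 14 μm. Screening pigment can absorb excitation and emission light, and cells overlap at that thickness. This could hide signal in the pigment layer or blur which cell owns it, but it cannot make the retina and nerve light up.

So we can say that Gαo-like immunoreactivity is present in the retina and optic nerve of all four animals and undetectable in the lens, supporting the presence of Gαo in the eye's neural tissue, including its outgoing fibres. That does not yet identify the cell types or show a role in phototransduction. A band near 40 kDa on an eye blot and matching retinal in situ hybridisation would strengthen the identification, but the tissue-level reading is reasonable as it stands.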